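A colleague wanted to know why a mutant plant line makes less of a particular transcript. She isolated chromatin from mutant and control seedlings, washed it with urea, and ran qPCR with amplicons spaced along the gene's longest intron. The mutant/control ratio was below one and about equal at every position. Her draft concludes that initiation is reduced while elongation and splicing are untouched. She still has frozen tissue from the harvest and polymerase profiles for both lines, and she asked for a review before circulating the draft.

Intronic signal comes from excised lariats as well as nascent transcripts, and even urea-washed chromatin may retain both. Lariats degraded slowly from the 5' end contribute most near the 3' end. This can cancel the nascent gradient, so faster splicing could also give her low, flat ratio. Such cancellation is unlikely in typical long mammalian introns, but that reassurance does not extend to plants.

She should run the same amplicons on total RNA from the frozen tissue and describe both fractions with:

S(x) = F × [(L − x)/v + 1/ks + f × x/kd]

Here x is position, L is intron length, F is productive initiation, ks is processing rate, and v and kd are elongation and lariat degradation speeds in matching units. The lariat fraction f is 1 in total RNA and unknown in chromatin.

Before taking ratios, she must inspect the control's total RNA profile, calibrated across amplicons. If it rises, kd is below v, and a ratio climbing toward the 3' end suggests faster processing. If it declines, kd exceeds v, and the same climb suggests slower splicing. Slower elongation tilts the ratio downward either way. Her conclusion requires flat ratios in both fractions.

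Next, she should estimate the speed change from the fold change in termination-window reads divided by gene-body reads, assuming constant termination dwell time. She can then fit both ratio profiles for one shared f and the changes in F and ks, using replicate errors, inspecting posteriors and varying plausible baseline rates. Separate harvests would need separate initiation changes.

Evidence for retention is thin and indirect, so she should also fit total RNA alone and predict chromatin with f = 0. A predicted decline absent from her data supports retention. Spliced/unspliced ratios provide a cross-check once mRNA half-life is measured in both lines.

The revised draft should justify steady state and little intronic termination, test slower lariat degradation as an alternative, and stress the direction of any processing change over its size.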